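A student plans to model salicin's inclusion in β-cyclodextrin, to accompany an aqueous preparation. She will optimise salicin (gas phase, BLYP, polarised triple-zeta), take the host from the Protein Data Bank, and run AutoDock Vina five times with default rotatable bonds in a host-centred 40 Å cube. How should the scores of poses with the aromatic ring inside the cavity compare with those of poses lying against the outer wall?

If five runs agreed and the ranking were still wrong, the cause would have to be something they all shared, and I'd look first at the host. Vina holds it rigid, and a cyclodextrin taken from a protein complex can be distorted or still contain water or a guest. A blocked or collapsed cavity would push salicin outside every time. However, β-cyclodextrin is braced by hydrogen bonds around its secondary rim, and ordinary crystallographic distortion is unlikely to exclude a benzene ring. Seeing seven intact glucose units around an empty, open cavity settles this.

The other shared element is the scoring function, which was fitted to protein complexes and has no explicit water. It could overvalue hydrogen bonds between salicin's glucose and the host's hydroxyls. To reverse the ranking, though, these would have to outweigh the much greater contact gained by surrounding the ring, and included poses can make rim hydrogen bonds too. This limits the accuracy of the energies much more than their order. The gas-phase optimisation adds little concern, since Vina resamples the rotatable bonds and ignores partial charges.

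A 40 Å cube is generous for a host roughly 15 Å across, so the search could in principle miss the cavity. With one small ligand and one accessible pocket, missing it five times is unlikely.

She should therefore expect poses with the aromatic ring inside to score better, meaning more negative, with the glucose near a rim. As rough estimates, I'd expect −4 to −6 kcal/mol for inclusion, with outer-wall poses 1 to 2 kcal/mol worse. The outer poses may not even appear among the reported modes. That supports inclusion as a plausible geometry, although the score is neither an aqueous binding free energy nor proof that her preparation contains the complex.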